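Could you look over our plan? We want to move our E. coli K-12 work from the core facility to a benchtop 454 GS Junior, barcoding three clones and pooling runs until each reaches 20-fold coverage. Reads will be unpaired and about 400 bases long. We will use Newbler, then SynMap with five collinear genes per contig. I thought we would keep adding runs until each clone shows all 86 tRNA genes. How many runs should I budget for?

Your reads are still unpaired and 400 bases long, so expect roughly 46 genes, even at 50-fold. Nearly all the others belong at breaks in tRNA clusters and rRNA operons.

Run one predictor identically on the reference, all contigs and each ordered sequence, then compare aligned loci. If missing genes turn up on unplaced contigs, keep those. If they are in no contig, search the reads before inferring deletion. If you need every locus, pilot repeat-spanning reads on one clone. Budget for 20-fold, with no extra runs for tRNAs.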